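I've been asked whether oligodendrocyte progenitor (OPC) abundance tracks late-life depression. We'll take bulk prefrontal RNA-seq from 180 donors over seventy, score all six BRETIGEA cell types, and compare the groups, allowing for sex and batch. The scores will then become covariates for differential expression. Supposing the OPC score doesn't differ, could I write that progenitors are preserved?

That claim would rest on one number condensed from someone else's list of indicators. Such a number means something when the indicators rise and fall together, but software produces it even when they don't.

In aged cortex, BRETIGEA's OPC markers hardly do: their median pairwise correlation is about 0.1, against 0.4–0.8 for the other types, for unknown reasons. A flat score could therefore hide a real loss, and I couldn't call the cells preserved.

I'll calculate that median for each type's top 100 markers. Then I'll estimate composition 100 times from random draws of 50 of the top 500 markers (25 of 250 for OPCs) and correlate the runs. If OPCs prove incoherent and unstable, as I expect, I'll report their abundance as undetermined and adjust only for neurons, astrocytes, microglia, oligodendrocytes and endothelial cells.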